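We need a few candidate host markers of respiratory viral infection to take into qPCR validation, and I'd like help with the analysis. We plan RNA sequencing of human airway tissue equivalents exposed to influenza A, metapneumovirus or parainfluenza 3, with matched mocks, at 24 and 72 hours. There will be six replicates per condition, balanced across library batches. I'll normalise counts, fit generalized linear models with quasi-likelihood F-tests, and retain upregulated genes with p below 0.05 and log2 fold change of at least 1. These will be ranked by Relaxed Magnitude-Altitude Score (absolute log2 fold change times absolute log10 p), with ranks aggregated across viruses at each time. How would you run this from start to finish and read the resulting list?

Let's put numbers on it. Three viruses plus mock, two times and six replicates give us at least 48 libraries. At roughly 20–30 million reads each, even losing a third to viral RNA leaves ample host depth. We count viral reads separately, filter host genes while keeping those expressed in just one group, apply TMM normalisation and inspect sample clustering. Then we fit group plus batch and contrast each virus with its time-matched mock.

Could unadjusted p-values swamp us? Among roughly 15,000 genes, chance could give about 375 upward hits before the fold filter. But a marginal hit, twofold at p = 0.01, scores 2, while an interferon response gene induced 32-fold at p = 10⁻¹⁰ scores 50. Chance hits will populate the tail and are very unlikely to lead across three viruses.

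Could near-zero mock counts inflate scores? They can exaggerate fold changes, but sparse counts also weaken significance. Checking for solid expression in infected tissue, roughly ten counts per million or more, keeps our picks measurable by qPCR.

What about speed? Influenza may induce a strong response by 24 hours while the others lag. Ranking within each virus and keeping the times separate handles differences in scale. If one virus has barely responded at 24 hours, we lean on 72 hours for shared markers.

So we run the plan as written, aggregate ranks among genes passing for all three viruses, and report adjusted p-values alongside. We should expect interferon-stimulated genes at the top, such as IFIT1, IFIT2, IFIT3, RSAD2, OASL or CXCL10. We take about five consistent, well-expressed candidates into qPCR on independent tissues, using reference genes that stayed stable here. The list is a sound shortlist of shared antiviral response markers, with specificity against other inflammation left for validation.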